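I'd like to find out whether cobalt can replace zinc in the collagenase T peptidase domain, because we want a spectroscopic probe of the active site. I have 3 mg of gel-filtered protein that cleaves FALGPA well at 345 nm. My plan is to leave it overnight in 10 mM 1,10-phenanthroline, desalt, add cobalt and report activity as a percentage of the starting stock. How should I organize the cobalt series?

First make sure the depleted enzyme can be revived by its own metals, and for that, switch to EDTA. Phenanthroline seems milder because it spares calcium, but overnight exposure costs this domain about half its activity, and zinc, calcium or both will not bring it back. You could end up rejecting cobalt because of damage done before you added it.

1. Hold one portion in 10 mM EDTA overnight at 4 °C, with a chelator-free mock beside it.
2. Desalt each into metal-free 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Dilute to 0.1 mg/ml and split each four ways: no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both. Allow 30 minutes at 4 °C.
4. Assay about 10 µg/ml enzyme at 25 °C in matching buffers. Run an extra depleted sample with 1 mM EDTA in the cuvette for your lowest baseline.
5. Cover 0.03 to 3.5 mM FALGPA in triplicate, repeat independently, and fit v = Vmax[S]/(Km + [S]).
6. Divide each Vmax by that of the mock given both metals. Your starting stock may be only half active, which would double the apparent recovery.

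Expect little from either metal alone and roughly a fourfold rise with the pair, mainly in Vmax. Substantial activity will survive the EDTA, so do not keep treating in pursuit of zero.

Once that rescue works, titrate cobalt with 10 mM calcium in every tube. Judge it against calcium alone and against zinc plus calcium. Only the gain over calcium alone can be credited to cobalt, since the background may come from retained zinc.

Results differ between labs, and this pattern may not hold for your preparation. Check it by taking a small phenanthroline-treated portion through the same steps before committing the rest.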